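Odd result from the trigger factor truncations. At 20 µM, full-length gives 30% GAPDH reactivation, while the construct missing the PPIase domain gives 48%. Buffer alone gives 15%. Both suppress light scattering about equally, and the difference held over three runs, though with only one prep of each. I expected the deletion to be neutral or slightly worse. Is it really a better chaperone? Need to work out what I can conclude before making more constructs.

Not necessarily. My best bet is that the deletion binds GAPDH less tightly and releases it sooner. Bound subunits can be nearly folded, but trigger factor carried into the assay rebinds them and delays tetramer assembly, so initial rates could undercount full-length's yield. Check your traces for a lag, which can last ten minutes or more. Record until the slope stops rising, with ample substrate, and compare each trace's steepest linear segment with native enzyme's. If the gap closes, it reflected delayed assembly.

Equal scattering suppression may just mean both are saturating. For now, you can conclude that the PPIase domain is dispensable in this assay.

Before cloning, titrate both at 0, 0.5, 1, 2, 5, 10, 20 and 40 µM, measuring scattering and following reactivation for about four hours. If full-length lags longer, peaks at a lower concentration or catches up later, that supports tighter holding. Extra recovery after diluting an hour-old reaction tenfold would too. If the deletion reaches a higher plateau at each protein's optimum, using post-lag slopes, it may really be better for GAPDH.

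The other contender is a prep difference, which three runs of the same material cannot exclude. Recheck concentrations using each construct's own extinction coefficient, match storage buffers, compare them by SDS-PAGE and size exclusion, and assay each alone for contaminating GAPDH activity. Then repeat with a fresh prep of each.

If the effect survives, try a second client and make F198A (E. coli numbering), which helps separate losing isomerase activity from losing the whole domain.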